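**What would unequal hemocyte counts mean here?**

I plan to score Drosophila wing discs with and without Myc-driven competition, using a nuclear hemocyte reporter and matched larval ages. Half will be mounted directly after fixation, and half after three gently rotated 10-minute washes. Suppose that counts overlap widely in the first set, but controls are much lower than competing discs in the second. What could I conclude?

**Best answer**

Your sets differ in what gets excluded before counting. When exclusion depends on a trait, the survivors describe that trait. Heart attack statistics show this: a country that bills emergency deaths as outpatient visits omits them from inpatient records and appears to save more lives.

Your washes are that admission rule, so it's tempting to call the gap an artifact and trust the unwashed set. That could cost you a real result. Any disc picks up a haphazard load of loose hemocytes, whereas recruited ones probably attach more tightly. Controls shedding more is the expected signature of recruitment.

You could claim more wash-resistant hemocytes on competing discs, though not more total contacts in the larva. Other labs have had mixed results, so verify it across zero to five washes. Look for low, consistent controls at about three or four, avoid rough agitation that could clear both groups, and repeat your chosen protocol with independent crosses.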